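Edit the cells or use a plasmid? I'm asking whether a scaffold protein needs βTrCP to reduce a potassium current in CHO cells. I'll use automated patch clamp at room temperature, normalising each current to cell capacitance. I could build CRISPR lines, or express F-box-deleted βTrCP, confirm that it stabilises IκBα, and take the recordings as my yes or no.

Best answer: Differences in cell size are the familiar objection, and your capacitance correction covers them.

I'm more bothered that your "no" would rest on a blocker checked against another protein by another method. Saving one substrate from destruction doesn't guarantee restoring a second to work. IκBα could be stabilised while your current stays suppressed, and you'd cross off a ligase that might be essential.

This happens with HIV-1 Vpu in 293-derived cells, where the deletion construct can rescue one target but leave a βTrCP-dependent inhibition intact at any dose tried. The explanation is unsettled, and your channel may or may not behave likewise.

Choose CRISPR to find out. Disrupt βTrCP1 and βTrCP2 together, sequence all alleles, and put each back alone, because one may not substitute for the other. For each line, divide current density without scaffold by that with it. Dependence should bring this toward one in the knockout, with suppression returning on the relevant add-back. If you have a scaffold mutant that can't bind βTrCP, record it throughout. It should match wild type in the knockout, though a leftover difference could mean that it has lost another partner too.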